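A method that is seldom wrong can still be wrong about most of its rarities, because it meets so many ordinary cases. I have been reading about genotyping single nuclei from amplified transcripts. Accepting every well-supported molecule can yield too many mutants, even in lineages that should have none, possibly because amplification splices molecules together or cell barcodes get misread. Plentiful support doesn't establish that a thing existed.

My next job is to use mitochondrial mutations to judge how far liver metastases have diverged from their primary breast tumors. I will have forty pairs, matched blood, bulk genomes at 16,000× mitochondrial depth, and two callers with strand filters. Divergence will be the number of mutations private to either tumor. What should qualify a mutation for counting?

Any unmatched call becomes an evolutionary event in this scheme, and thousands of positions give error thousands of chances. A false call in one tumor is my spurious mutant nucleus. It would lengthen a branch and make close relatives seem distant.

Unlike the nuclear work, I have no second set of reads to corroborate calls, but I can inspect substitution types. Mitochondrial artifacts at 1–5% heteroplasmy can outlast depth, two callers, a normal and strand filters, leaving an unexplained T>G excess. I will count mutations above 5% in tumor and below 1% in blood, checking the partner's reads before calling any private. I will add the 3–5%, 2–3% and 1–2% bins only if their spectra and strand bias match the higher calls.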